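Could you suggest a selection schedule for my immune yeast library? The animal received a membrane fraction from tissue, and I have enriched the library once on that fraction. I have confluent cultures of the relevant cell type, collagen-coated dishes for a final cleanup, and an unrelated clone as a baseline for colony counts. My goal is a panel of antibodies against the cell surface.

Start every round, from round one, by subtracting on matrix that your target cells made. Strip spare monolayers with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and block. Give the yeast two hours there at 4°C, then pan the unbound fraction on living cells.

Tissue membranes can select more matrix binders than surface binders. Your unrelated clone cannot expose them, and a final collagen cleanup would probably miss most. Measure the fraction recovered from each surface, aiming for a cell-to-matrix ratio well above one, with cell recovery clearly above baseline.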